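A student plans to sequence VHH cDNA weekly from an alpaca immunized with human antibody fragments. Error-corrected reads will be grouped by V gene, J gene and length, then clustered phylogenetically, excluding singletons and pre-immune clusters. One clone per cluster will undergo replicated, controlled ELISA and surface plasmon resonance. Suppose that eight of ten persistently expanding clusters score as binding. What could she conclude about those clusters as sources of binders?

The trail starts with B-cell transcripts, so read abundance reflects both cell number and expression. A few plasmablasts can inflate a cluster, and responses to adjuvant or incidental infection can expand too. Persistence across weeks and removal of pre-immune clusters reduce those problems, however, and any irrelevant clusters that survive should simply fail the binding tests. They cannot explain away eight positives.

Next, each cluster is reduced to one sequence, leaving its relatives untested. Somatic mutation can change affinity, and clustering can occasionally merge unrelated lineages. Still, close relatives sharing V gene, J gene and length usually share specificity, and one verified binder is enough to make a cluster a source. The loss mostly works in the other direction, since a poorly folded or weak representative could hide a useful cluster.

Finally, the sequence becomes a protein and a binding signal. A VHH has no light-chain partner to lose, so the recombinant domain should preserve its original binding site. Stickiness or recognition of assay reagents would have to fool both controlled ELISA and reference-subtracted SPR in several separate lineages, which is unlikely.

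She could reasonably conclude that persistently expanding clusters are a productive source of binders to the immunizing fragments in this alpaca, with eight of the ten tested yielding one. The 80% figure is approximate and describes the tested representatives. Relatives within those eight clusters are good candidates for finding higher affinity, while the two negative clusters may still contain binders.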